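Three DNA variants are used to label Staphylococcus aureus CC398 as livestock-associated. They identify the lineage common on European and North American farms, but a separate animal lineage in China lacks them and is labelled human.

Similarly, an antibody used to measure oxidation of the enzyme PTEN barely sees one oxidised form, probably because its binding site is masked, so oxidation is underestimated. Each tool recognises only part of the category being counted.

**Exercise**

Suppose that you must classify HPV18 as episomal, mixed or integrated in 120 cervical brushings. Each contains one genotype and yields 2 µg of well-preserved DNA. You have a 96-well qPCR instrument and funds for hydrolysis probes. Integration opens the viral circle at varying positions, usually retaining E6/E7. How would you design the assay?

**Solution**

Integration also comes in many versions, and a detector for one will leave the rest uncounted. The customary short E2 target would overlook breaks elsewhere, just as the typing test overlooks the Chinese lineage and the antibody the oxidised form. Expect about a quarter of integrations, possibly more with so short a target, to be called episomal.

Only an interrupted amplicon loses signal, so span E1, E2, E4/E5, L2 and L1 with five 1–2 kb amplicons, minimising gaps. Quantify each, and a similarly sized E6/E7 reference, on its own standard curve. Take the smallest tile-to-reference ratio. Once intact controls confirm the upper cutoff, call values above 0.9 presumed episomal, 0.1–0.9 mixed, and below 0.1 integrated.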